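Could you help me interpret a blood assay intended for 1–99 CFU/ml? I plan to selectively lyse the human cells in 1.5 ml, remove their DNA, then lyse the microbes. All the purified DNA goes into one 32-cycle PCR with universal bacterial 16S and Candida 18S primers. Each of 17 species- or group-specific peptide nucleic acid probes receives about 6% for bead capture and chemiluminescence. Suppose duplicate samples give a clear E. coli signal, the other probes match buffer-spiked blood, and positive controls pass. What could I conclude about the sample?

Selective lysis discards free DNA along with the human DNA, so the PCR mainly sees organisms that were intact in the blood. Universal primers amplify them together, and the probes identify the products. Since the whole extract is amplified before splitting, giving each probe 6% does not divide up your scarce starting cells.

Could E. coli have crowded out a second organism in that shared reaction? That would need a large excess of template, exhausting the PCR early. Your range gives roughly 1–150 cells, or at most about a thousand E. coli 16S copies, which would approach plateau only around the end of 32 cycles, if at all. Competition is therefore unlikely to hide anything otherwise detectable.

With duplicates clearly above the buffer-spiked blood and positive controls passing, you can report the sample as positive for E. coli, with no other panel organism detected. Those negatives apply down to the assay's detection limit, where a 1.5 ml sample can miss an organism near 1 CFU/ml by chance.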